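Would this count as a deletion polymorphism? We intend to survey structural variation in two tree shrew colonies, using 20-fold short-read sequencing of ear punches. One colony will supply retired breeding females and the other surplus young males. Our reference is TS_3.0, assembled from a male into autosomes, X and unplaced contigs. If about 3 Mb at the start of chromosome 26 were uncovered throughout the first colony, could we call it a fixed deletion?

A deletion call assumes that an ordinary animal would have the sequence where the reference puts it. Your reference, though, comes from an individual carrying a chromosome that it never names. Such material can be stitched into other chromosomes, and anyone who naturally lacks it then appears to have a hole in their genome.

Here the unnamed chromosome is Y, and your first colony is represented entirely by females. In TS_3.0, the first 3.1 Mb of chromosome 26 is covered only in males, and so is X at about 4.54–6.14 Mb. You would very likely be publishing the difference between the sexes as a difference between colonies.

An assembly with no Y entry can still contain megabases of Y, so establish linkage before calling variants. Sample both sexes from each colony, divide each animal's local depth by its autosomal depth, and keep the zeros. Regions where females reach less than about 30% of the male value are Y candidates, although a higher value doesn't rule Y out. Follow up with PCR alongside an Sry control. Y sequence should amplify in every male and no female, whichever colony they come from. Mask blocks that behave that way before comparing the colonies.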